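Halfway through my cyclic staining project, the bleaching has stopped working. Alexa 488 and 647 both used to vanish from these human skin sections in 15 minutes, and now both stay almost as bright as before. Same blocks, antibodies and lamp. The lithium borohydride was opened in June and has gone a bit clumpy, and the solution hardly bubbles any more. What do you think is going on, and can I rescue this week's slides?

Your lithium borohydride has almost certainly been spoiled by moisture, which explains the clumping, weak bubbling and both dyes persisting. This week's slides should be recoverable.

1. Hold them in PBS at 4°C in the dark, and add no more antibodies for now.
2. Get an unopened bottle, since using more of the old powder gives unpredictable results. Send the old one for hazardous waste disposal, as it can still react.
3. Make 1 mg/mL in ultrapure water in a fume hood, away from flames and never tightly capped, because it releases hydrogen. Wait about 10 minutes for bubbles, and use it within a few hours.
4. Treat one slide for 15 minutes, wash three times in PBS and image at the original settings. If signal remains, repeat with fresh solution, remembering that dermal collagen and elastin will still glow green.
5. Once it clears, treat the rest and take new background images.

If you already stained over unbleached signal, those images contain both rounds. Bleach and restain, or use adjacent sections if the first antibodies block rebinding.

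Should delivery be slow, try 4.5% hydrogen peroxide with 20 mM sodium hydroxide in PBS for an hour under white light, on a spare section first. In future, buy small bottles and store them sealed in a desiccator.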